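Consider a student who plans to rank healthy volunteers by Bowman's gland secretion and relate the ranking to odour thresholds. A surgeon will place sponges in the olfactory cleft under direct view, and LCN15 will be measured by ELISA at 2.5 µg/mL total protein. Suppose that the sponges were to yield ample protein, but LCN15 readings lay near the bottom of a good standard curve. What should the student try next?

Abundant material with little marker raises the question of where the material came from. When a target tissue is interspersed with another, precise placement cannot ensure that it supplies most of the sample. Collecting more of the same mixture leaves the proportions unchanged, and so does concentrating it.

Olfactory mucosa is patchy and lies deep in a narrow cleft, so the sponge probably draws chiefly on respiratory mucus. This explanation has not been tested. Loading more protein might lift the signal, but the ratios would remain low, and the ranking might reflect respiratory admixture as much as gland activity. A real relationship with smell could be missed.

The next step is to change to a small head-down lavage, which can pool in the cleft. Limited evidence puts its LCN15 enrichment at about ten times the sponge's. With the volunteer kneeling face down, forehead on the floor, instill 1 mL of saline at 37°C into one nostril. Wait one minute, collect the fluid as the volunteer rises, and freeze it in liquid nitrogen.

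Assay again from 2.5 µg/mL, using a dilution series. Divide the LCN15-to-protein ratio by that of respiratory mucus from a ten-minute nostril sponge. Expect enrichment of very roughly sixtyfold, and review the volunteer's posture if it falls far short.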